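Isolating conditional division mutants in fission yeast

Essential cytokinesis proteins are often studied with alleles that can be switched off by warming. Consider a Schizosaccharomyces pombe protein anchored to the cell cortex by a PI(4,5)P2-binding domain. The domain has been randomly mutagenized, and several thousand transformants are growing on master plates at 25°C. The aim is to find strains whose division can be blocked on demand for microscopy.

The customary screen compares replicas at 25°C and 36°C, which assumes that a defect can only deepen with heat. Yet warming also alters the cell around the protein. In budding yeast, some lipid-pocket mutants fail at 35°C and grow at 37°C, perhaps because hotter cells contain more PI(4,5)P2. A screen of the extremes scores such mutants as normal.

The remedy is a third replica in the primary screen, for example at 34°C, since colonies rejected at this stage never reach a retest. Once wild type has grown up, retain every colony that grows at 25°C but fails at either 34°C or 36°C. Spot these alongside the parent at 25, 30, 34, and 36°C in checked incubators, and repeat any reversal. Image each strain at the temperature that inhibits it most, and claim function only at temperatures actually tested.

The budding yeast evidence is narrow and does not establish that fission yeast behaves alike, so 34°C is only a starting guess. Keep both warm plates until an allele's profile is known, after which one will do.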